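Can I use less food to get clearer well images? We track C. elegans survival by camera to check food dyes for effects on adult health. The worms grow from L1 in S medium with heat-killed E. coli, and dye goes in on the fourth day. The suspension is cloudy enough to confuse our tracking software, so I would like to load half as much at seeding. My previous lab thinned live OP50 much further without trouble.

Keep your current ration until the worms are young adults, then wash them into the thinner suspension, controls included. Experience with live OP50 is a poor guide here. Live food may tolerate roughly thirtyfold dilution, while merely halving heat-killed food can stall larvae as dauers. These resist many chemicals, so a harmful dye could look harmless. That narrow margin is not well documented and may differ in your preparation. If you want to skip the wash, first seed spare wells at half ration, inspect them daily for a week, and switch only if nearly every worm matures.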